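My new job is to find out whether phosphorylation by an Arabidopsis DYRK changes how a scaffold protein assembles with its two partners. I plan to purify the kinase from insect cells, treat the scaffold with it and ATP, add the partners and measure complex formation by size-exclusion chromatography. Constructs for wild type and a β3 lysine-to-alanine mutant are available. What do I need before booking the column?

The comparison needs a scaffold sample that stays essentially unphosphorylated, so my first task is to measure what the mutant can do.

I cannot take that from its name. In a divergent DYRK from Trypanosoma brucei, the equivalent mutant retains around half its activity in vitro on a generic substrate. It also gives a dominant, knockout-like phenotype that several much weaker mutants fail to give, so a convincing plant phenotype would not settle this for me either. Family membership is not known to predict the problem. Our mutant may be fine, and I would check any kinase this way.

If ours were partly active, a long incubation could phosphorylate the scaffold in both tubes. I might then see matching elution profiles and wrongly decide that phosphorylation does nothing.

1. I will purify wild type and mutant in parallel, taking cells without the construct through the same procedure as a mock.
2. I will blot dilutions to match the kinase amounts, and use an equivalent portion of mock.
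3. I will run a short time course on a generic substrate to find the linear range, at the ATP concentration planned for the scaffold.
4. I will compare all three within that range. The remaining fraction of activity is (mutant − mock) / (wild type − mock), provided wild type is well above mock.
5. If the mutant sits near mock, I will keep it and do no more cloning.
6. If it sits well above mock, I will assay a new batch beside catalytic-aspartate and activation-loop mutants, again including wild type and mock.
7. If all the mutants stay high, I will improve the purification and repeat the assay.

I will book the column once I have a well-expressed mutant near background, and that preparation will treat the control scaffold.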